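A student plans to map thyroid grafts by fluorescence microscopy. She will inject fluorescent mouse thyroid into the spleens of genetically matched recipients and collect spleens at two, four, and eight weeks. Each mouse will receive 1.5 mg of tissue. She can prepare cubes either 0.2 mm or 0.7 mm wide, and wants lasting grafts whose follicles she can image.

Question 1. Which width should she choose, given that oxygen reaches the center of a small cube more easily?

She should choose 0.7 mm. A splenic graft waits only about two days for perfusion, and pieces this large generally survive the wait. The 0.2 mm cubes are liable to be gone by week four.

Question 2. If cutting injures a surface layer 0.05 mm deep, how much of her dose remains unharmed?

The intact share is (1 − 2t/d)³, where t is injury depth and d is width. Large cubes retain about 63%, or 0.94 mg, while small cubes retain about 13%, or 0.19 mg. This plausible but untested model shows how equal masses could supply very unequal amounts of healthy tissue.

Question 3. How should she deliver the cubes and check her choice?

She should use a 20G needle, because they yield enough to pass its 0.6 mm opening. Bleeding calls for 0.5 mm cubes and 23G. Laboratories do not all agree, so she should first confirm that fluorescent patches in pilot spleens contain intact follicles.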